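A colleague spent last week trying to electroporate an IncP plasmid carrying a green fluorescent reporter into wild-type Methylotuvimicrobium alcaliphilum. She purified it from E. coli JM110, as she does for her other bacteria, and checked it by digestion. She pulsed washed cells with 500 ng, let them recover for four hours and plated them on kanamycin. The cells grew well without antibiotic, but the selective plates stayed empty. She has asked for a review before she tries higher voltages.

The detail that matters is JM110, which lacks both Dam and Dcm methylation. Unmethylated DNA helps in many bacteria by escaping methylation-dependent nucleases, but in M. alcaliphilum it can abolish transformation. A voltage series with this preparation could therefore be blank throughout. Methylation may shield sites that the recipient cuts, although that is unproven.

She should proceed in this order.

1. Remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10 or DH10B before changing any settings. INV110 is unsuitable, as is BL21, which naturally lacks Dcm. Replace preparations of unknown origin too.
2. Pulse the new DNA alongside a known replicating vector from the same host and a no-DNA control. If only the known vector works, examine the construct and its preparation.
3. Keep the DNA source fixed while comparing wash buffers, voltages and recovery times. Overnight recovery without antibiotic is a reasonable first guess to test against shorter and longer periods.
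4. Run each condition about three times, and calculate efficiency as colonies / (micrograms of DNA × fraction plated). Confirm transformants by PCR.
5. If the IncP vector still establishes poorly, consider a recipient cured of its native plasmid, which appears to compete with such vectors. Conjugation takes four to five weeks and can meet the same obstacle. Curing can improve conjugation by roughly a hundredfold, but a benefit for electroporation is only inferred.

The evidence on methylation is narrow. It does not exclude other differences between hosts or show that Dcm alone is enough, and advice on most hosts rests on their genotypes. She can check it by pulsing equal amounts of her old and new preparations side by side. She should also measure efficiency in her own strain, and avoid assuming that other methanotrophs share this preference.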